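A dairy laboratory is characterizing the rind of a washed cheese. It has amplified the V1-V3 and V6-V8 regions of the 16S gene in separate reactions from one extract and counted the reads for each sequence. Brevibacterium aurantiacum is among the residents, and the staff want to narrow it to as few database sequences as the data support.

A hasty report would present the combined-region list as the tightest available, although it may contain references that one region alone would reject. The reason lies in how reads are counted.

Let reference j have abundance x(j). A mixture model predicts the frequency of read i as Σ M(i,j)x(j), summed over references, where M gives the chance that j yields that read. M assumes equal contributions to all regions that j amplifies.

Suppose PCR makes the rind organism yield three times as many reads in V1-V3 as in V6-V8. No abundance of its true reference explains both counts. Adding a similar reference predicted to amplify only in V1-V3 improves the fit, so the list grows. Miscalled bases likewise lend weight to near-identical references. A single-region fit has no regional imbalance to explain, but sees fewer distinguishing bases. Either fit can win, so both kinds must be run.

First, construct the database for the actual primers and read length, with up to two mismatches per primer. Discard reads rarer than 0.01% of their region's total. Remove references with perfect primer matches but no reads in that region, remembering that low depth can remove real, rare taxa. Then reconstruct the entire community from V1-V3, from V6-V8 and from both, without changing settings.

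Next, collect every B. aurantiacum group in each run, because divergent gene copies or errors can occupy several. A group with frequency f and n indistinguishable members gives each member p = f/(nF), where F is the species' total frequency. Since k equally weighted candidates have entropy ln k, the effective candidate number is exp(−Σ p ln p).

Report all three numbers and provisionally keep the candidates behind the smallest. If a single region wins, look for unequal regional counts and added references that amplify in just one region. This argument does not prove the smallest list correct, and the true sequence may be absent from the database. Check against both regions' reads and, if possible, a rind isolate's full-length Sanger sequence.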